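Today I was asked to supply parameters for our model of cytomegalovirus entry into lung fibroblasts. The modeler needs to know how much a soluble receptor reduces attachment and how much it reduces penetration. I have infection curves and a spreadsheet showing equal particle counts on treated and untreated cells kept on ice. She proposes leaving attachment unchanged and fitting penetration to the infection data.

That fit could charge lost attachment to penetration, since ice may reveal only tethering. I need both parameters measured at 37°C.

I will preincubate dual-labeled virus with the receptor or an inactive control for two hours at 37°C, expose warm cells for 20 minutes, replace the medium while maintaining treatment, and fix 100 minutes later. Treated-to-control ratios of total particles per unstripped cell (A) and envelope-free capsid fraction (P) give her the parameters, with delivery roughly A × P.

Evidence for this discrepancy is slim, so I will run cold samples alongside and check early for degradation.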